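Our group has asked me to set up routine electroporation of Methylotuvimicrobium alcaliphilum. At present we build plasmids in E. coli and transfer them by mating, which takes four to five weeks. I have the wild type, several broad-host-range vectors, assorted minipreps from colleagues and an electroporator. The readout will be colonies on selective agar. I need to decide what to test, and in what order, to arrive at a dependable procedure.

My first decision is which E. coli makes the DNA. Habit would send me to a methylation-deficient host, because unmethylated DNA escapes certain nucleases in many bacteria. In this organism, DNA missing Dcm methylation, or both Dam and Dcm, can give no transformants. I cannot rank pulse conditions if every count is zero.

First, I will grow all the plasmids in a Dam⁺ Dcm⁺ host, either TOP10 or DH10B. That excludes JM110 and INV110, and also B strains such as BL21, which naturally lack Dcm.

Second, I will trace each donated miniprep. Anything from an unsuitable or unrecorded host gets remade before optimization starts.

Third, each session will include a known replicating vector from the same host and cells pulsed without DNA. Growth from the known vector alone would point to my construct or its preparation. Growth without DNA would put the selection in doubt.

Fourth, with the DNA source held constant, I will vary wash buffer, voltage and recovery time. I will begin with a night of antibiotic-free recovery and try periods on either side.

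Fifth, I will compare conditions across about three runs, using efficiency = colonies / (micrograms of DNA × fraction plated), and verify transformants by PCR.

Sixth, if IncP vectors still struggle, I will look for a recipient cured of the native plasmid. The two plasmids seem to compete even after conjugation, so returning to mating may not help. That curing also improves electroporation is an inference I would have to test.

I should remember how little is settled. Protection from cutting is only a proposed mechanism, Dcm alone may or may not suffice, and efficiencies from a laboratory-evolved strain may not match ours. For a different methanotroph, I would compare equal amounts of one plasmid with both marks, Dam only and neither, adding DNA reisolated from that recipient if possible.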